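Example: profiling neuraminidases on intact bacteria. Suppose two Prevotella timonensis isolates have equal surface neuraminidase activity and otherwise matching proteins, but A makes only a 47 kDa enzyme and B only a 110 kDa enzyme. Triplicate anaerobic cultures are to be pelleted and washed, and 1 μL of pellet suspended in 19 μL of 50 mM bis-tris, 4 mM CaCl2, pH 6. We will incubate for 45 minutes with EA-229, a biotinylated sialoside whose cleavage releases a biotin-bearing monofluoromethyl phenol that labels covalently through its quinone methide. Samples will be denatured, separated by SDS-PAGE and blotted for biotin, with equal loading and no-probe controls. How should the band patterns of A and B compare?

I'll follow one probe molecule. It reaches a surface neuraminidase, loses its sialic acid and becomes a biotin-bearing fluoromethyl phenol. At this point it is not yet the reactive species, and nothing anchors it to the enzyme. It must lose fluoride to become the quinone methide, and then meet a nucleophile before water quenches it. At pH 6 the phenol is mostly protonated, which slows that elimination.

Could it still react where it was made? A small molecule diffuses beyond a protein's dimensions in well under a microsecond, and travels roughly a micrometre in a millisecond. For labeling to stay mainly on the neuraminidase, the product would have to be retained until both reactions were complete, and I see no reason to expect that. Most molecules will leave. Many will be quenched by water or buffer, while others will hit proteins on the same cell or its neighbours, which are close in a suspension containing 5% pellet. Over 45 minutes the enzyme keeps turning over, so these bystander tags accumulate according to protein abundance, accessibility and reactivity. The no-probe control will identify endogenous biotinylated proteins, but cannot distinguish bystanders from the enzyme.

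The cells also experience washing and probably oxygen, which could stress these anaerobes. However, an existing neuraminidase needs no metabolism to work, and both isolates receive the same handling, so this should not create a difference.

I expect A and B to show largely the same multiband pattern at similar overall intensity, because they generate equal amounts of label among matching proteins. There may be an extra band at 47 kDa in A and 110 kDa in B, but these need not dominate or even be visible. The blot will report neuraminidase activity without reliably giving the enzyme's size. To reveal that difference, I would use a probe trapped in the active site, such as a tagged difluorosialic acid, with an inhibitor competition control.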